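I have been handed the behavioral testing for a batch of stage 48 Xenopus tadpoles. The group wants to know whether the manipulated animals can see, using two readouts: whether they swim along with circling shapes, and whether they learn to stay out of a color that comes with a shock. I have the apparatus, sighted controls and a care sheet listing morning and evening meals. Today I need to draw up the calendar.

My first instinct is to leave the meals alone, since hungry tadpoles learn poorly. But what will I actually write down over the circling shapes? I need a direction, and I only get one from an animal that is swimming. Full tadpoles often just sit. If half of mine sit, my score cannot exceed 50% even with perfect eyesight, and discarding them costs me half my sample.

So the two tests need opposite preparation. I will finish Monday's meal at ten and transfer every group to fresh medium, because they would keep filtering any food left in suspension. I will cross out Monday evening's and Tuesday morning's feeds, test at ten on Tuesday without food, and feed as soon as I finish.

Shock training can go on Thursday, with a meal just beforehand and food in the arenas. Two days of recovery seems sensible, although it is untested. The 24 hours is also a rule of thumb, so I will first try it on a few spare animals and watch their activity and health.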